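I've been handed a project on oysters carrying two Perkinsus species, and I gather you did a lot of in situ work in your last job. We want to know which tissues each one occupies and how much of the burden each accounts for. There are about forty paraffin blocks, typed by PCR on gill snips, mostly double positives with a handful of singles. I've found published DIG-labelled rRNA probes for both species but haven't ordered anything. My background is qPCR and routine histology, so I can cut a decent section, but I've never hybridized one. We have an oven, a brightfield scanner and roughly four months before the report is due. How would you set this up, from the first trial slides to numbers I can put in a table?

I'd stain adjacent sections, one probe each, and measure stained area. Include a genus-wide Perkinsus probe on every block, since species probes can pass controls yet miss parasites.

- In month one, order all three probes and test them on both species' singles, with no-probe controls. Gill PCR can miss infections elsewhere, so check apparent cross-reactions by PCR on block curls.
- Follow the published hybridization conditions, trying proteinase K at 5, 10 and 20 µg/ml for 15 minutes at 37 °C. Use alkaline phosphatase anti-DIG and NBT/BCIP, which contrasts with brown oyster pigment.
- In month two, stain 5 µm sections at three levels, keeping trios together, genus in the middle.
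- In month three, outline organs in QuPath and tabulate percentage positive area and each species' share of genus-stained area per oyster. Report any shortfall as unassigned, since it could be either species. Area reflects cell size as well as number.

Keep month four for repeats and writing. If the probes stain unequally, or the shortfall exceeds the variation between repeat genus sections, take proportions from qPCR on curls.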